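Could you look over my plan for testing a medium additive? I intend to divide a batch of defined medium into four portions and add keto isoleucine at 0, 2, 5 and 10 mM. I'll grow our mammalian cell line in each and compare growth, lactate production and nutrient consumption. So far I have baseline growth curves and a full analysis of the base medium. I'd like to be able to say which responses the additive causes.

Add one measurement before seeding: quantify riboflavin in all four finished media. Keto isoleucine can deplete it without any cells, so your rising additive series may also be a falling vitamin series. The top dose might leave less than half, although that figure is poorly established. Thiamine, by contrast, forms adducts yet barely changes.

Use standard addition to separate real loss from ion suppression, and verify pH, osmolality and additive concentration. To catch other interactions, flag LC-MS signals that track dose with R² above 0.8, setting aside possible artifacts eluting within 0.1 minutes of the additive.

Next, retest uninoculated portions after realistic storage and incubation, and choose hold times accordingly. Work out consumption from each medium's own starting value, less its final value and the cell-free loss. Your base analysis alone would make missing riboflavin look consumed.

Should the decline exceed assay variation, add cultures with riboflavin brought back to the control level, confirmed by assay. Responses that remain can more safely be attributed to the additive. If all four media stay matched, proceed as planned.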